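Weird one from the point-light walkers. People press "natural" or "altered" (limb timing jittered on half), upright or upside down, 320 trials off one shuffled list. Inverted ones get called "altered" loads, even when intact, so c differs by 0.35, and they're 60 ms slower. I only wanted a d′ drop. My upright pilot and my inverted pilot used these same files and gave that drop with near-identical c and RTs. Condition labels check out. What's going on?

Most likely it's the shuffling. Inverted walkers all look odd, so in mixed trials people may partly answer the wrong question, pairing upright with "natural" and inverted with "altered". They may also hold one standard of naturalness throughout, whereas each pilot let them recentre. Because c is measured from each condition's own midpoint, it can differ without the standard moving. Switching orientation could explain the 60 ms if it slows inverted trials more.

1. Split existing trials by previous orientation. Slowing mainly after switches suggests a switch cost, while bias persisting through repeats fits either the pairing or a shared criterion.
2. Run a few people both mixed and blocked, which also checks for sample differences from the pilots.
3. If blocking closes the gap, use four counterbalanced blocks of 80, each with one orientation and feedback practice. Shuffle intact and altered within blocks, and say that half are altered.

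If you must mix, collect confidence ratings and compare ROC areas. Your d′ drop probably stands, since the pilots showed it too. Report it, noting that the c and RT differences may come from mixing.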